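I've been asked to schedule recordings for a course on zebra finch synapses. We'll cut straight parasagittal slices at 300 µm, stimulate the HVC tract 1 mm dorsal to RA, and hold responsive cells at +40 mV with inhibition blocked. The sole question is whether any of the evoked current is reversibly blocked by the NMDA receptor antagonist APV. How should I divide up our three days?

We'll be driving fibers from a distance in a thin section, and any that stray beyond its faces will drop out. That probably accounts for the smaller maximal HVC currents reported in flat slices than in ones tilted about 26°. If we wanted total strength or input number, I'd have to reserve time for comparing planes.

We may well lose fibers here too. However, flat slices still give responses, and we're asking only whether an NMDA component exists. The same surviving axons supply baseline, drug and washout. Those cut beforehand contribute to none of the three, so they can't manufacture a reversible block.

All three days can go to recording from ordinary flat slices. I'll book one bird a day, and allow about an hour per cell for a stable baseline, APV and recovery.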